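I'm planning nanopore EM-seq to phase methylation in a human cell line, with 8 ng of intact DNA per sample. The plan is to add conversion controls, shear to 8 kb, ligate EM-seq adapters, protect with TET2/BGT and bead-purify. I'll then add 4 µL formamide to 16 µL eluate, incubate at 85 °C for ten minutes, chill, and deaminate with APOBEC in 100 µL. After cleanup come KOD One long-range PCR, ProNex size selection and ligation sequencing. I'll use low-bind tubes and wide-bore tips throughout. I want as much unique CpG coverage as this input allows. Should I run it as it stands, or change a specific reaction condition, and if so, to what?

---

What sets unique coverage here? It is the number of original strands that remain copyable from one adapter to the other. Eight nanograms is roughly 2,400 haploid genomes, and ligation, cleanups and long PCR will each discard many. One nick or abasic site can remove an entire 8 kb strand. Would the conversion controls reveal that? No, they report only on survivors.

Where might strands be lost needlessly? Handling is already gentle. Uracil stalls many proofreading polymerases, but KOD One tolerates it. Formamide falls to 4% during deamination, as in the standard protocol, and cleanup removes it before PCR. None of these worries me much.

What about ten minutes at 85 °C? That suits inserts of a few hundred bases, but these are over twenty times longer. Heat depurinates DNA, especially once it is single stranded. Tris buffers also drop in pH when hot, which speeds the reaction. Damage that is negligible in a short library could therefore disable a meaningful share of these templates. Extra PCR cycles would restore the mass, but only as duplicates.

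Is there a gentler way to separate the strands? Dilute alkali does it at a much lower temperature, with little depurination. It can cleave existing abasic sites, but those strands would mostly fail in PCR anyway. Would it upset APOBEC? The reaction buffer should absorb a small, accurately measured dose. Poor denaturation or a wrong pH would also show up in your unmethylated control.

I would change the denaturation. I think it is more likely than not to improve long-fragment yield and unique coverage, though I cannot say by how much. Replace the formamide with 4 µL of 0.1 M NaOH in the 16 µL eluate, giving 20 mM. Incubate at 50 °C for ten minutes, chill, and proceed straight to the 100 µL deamination. Dilute the NaOH freshly, and keep the rest as planned.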